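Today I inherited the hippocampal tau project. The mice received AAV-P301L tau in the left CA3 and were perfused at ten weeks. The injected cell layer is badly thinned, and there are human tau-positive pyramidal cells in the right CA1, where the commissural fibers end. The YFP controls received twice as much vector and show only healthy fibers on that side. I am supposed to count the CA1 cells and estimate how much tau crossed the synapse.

I can count them, but the thinned CA3 stops me from calling the count tau transfer. Those dying neurons had terminals in right CA1. If the terminals released AAV, the CA1 cells may be expressing their own human tau. That belongs among my leading explanations.

The double-dose YFP mice look reassuring, yet they give me no basis for choosing tau transfer. Their fibers never broke down. YFP might show up in CA1 too if they did.

So my main request will be for mice given YFP vector together with the damaging tau dose. Here is the order of work.

1. I will score CA3 survival as 100 × left count / right count, checking that right CA3 is healthy, and titrate down to a dose that spares it. I will trace the commissural terminals specifically, because sprouting could fill in a synaptophysin stain.

2. I will compare low tau, high tau, YFP alone and YFP plus high tau, all at ten weeks with one capsid and promoter. Both YFP groups will get the same particle total.

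3. I will examine right CA1 for YFP cell bodies. Finding them only after degeneration would mean nonspecific spread, with vector the suspect. Finding only tau, despite comparable damage and amplified YFP staining, would strengthen the transfer case.

4. I will hybridize sections for transgene RNA and test isolated CA1 cells for vector genomes. A tissue punch would include CA3 axons. Tau without either nucleic acid would support transfer. This check matters because vector release has only indirect support, and YFP protein could itself leak.

5. If we later try treatments, I will plot CA1 counts against CA3 survival, since rescue alone could lower them.

My interim summary will say that CA1 neurons contained human tau after the projection degenerated, and that we cannot yet tell whether protein or vector crossed.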